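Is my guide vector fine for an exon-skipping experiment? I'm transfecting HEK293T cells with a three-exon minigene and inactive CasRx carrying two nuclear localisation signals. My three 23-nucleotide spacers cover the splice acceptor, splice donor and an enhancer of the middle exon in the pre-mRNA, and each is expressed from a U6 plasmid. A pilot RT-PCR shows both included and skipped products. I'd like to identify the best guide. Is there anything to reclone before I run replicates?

No, keep the U6 plasmids. Guide expression becomes a problem when Cas13 must work in the cytoplasm, for instance to block translation or cover a miRNA site. U6 guides stay mostly nuclear, so those jobs benefit from a modified U1 cassette that yields capped, exported guides.

Your target is pre-mRNA being spliced in the nucleus, and your CasRx is directed there too. Guide, protein and substrate are already together. Exporting the guide would move it away from where you need it.

Go ahead with independent transfections of all three guides and a U6 non-targeting control, holding plasmid amounts and harvest time constant. Check that no spacer encodes a run of four or more uridines, which can terminate U6 transcription. Amplify with minigene-specific primers in the flanking exons, staying within the exponential range. Calculate percent inclusion as 100 × included ÷ (included + skipped), using molar amounts or length-corrected band intensities. Choose the guide that most consistently lowers inclusion relative to the control, and sequence the shorter product to confirm the junction.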